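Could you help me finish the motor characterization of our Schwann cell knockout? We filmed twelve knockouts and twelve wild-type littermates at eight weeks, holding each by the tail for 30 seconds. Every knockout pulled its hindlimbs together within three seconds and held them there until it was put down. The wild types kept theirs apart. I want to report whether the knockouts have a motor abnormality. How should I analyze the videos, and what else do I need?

Your existing videos are enough to establish abnormal posture.

A 30-second test becomes misleading when a mildly affected mouse looks normal in it. Such an animal can hold its legs apart for a minute or two before slowly closing them, whereas most wild types stay spread for six minutes. Had your knockouts looked normal, I would have suggested filming six uninterrupted minutes and measuring the hindlimb angle at 1–2 and 4–5 minutes. Yours closed within three seconds, so a longer suspension would add stress without helping detection.

Go ahead with ordinary scoring.

1. Give the videos coded names, and have someone who does not know the genotypes score them.
2. Write down the definition of clasping first, such as both hindlimbs drawn in toward the abdomen and held there. Specify that twisting and climbing do not count.
3. For each mouse, record whether it clasped within 30 seconds and when it began. Keep one entry per animal.
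4. Report the proportion that clasped in each genotype with a confidence interval, and compare the proportions with Fisher's exact test.
5. State the age, sex, group sizes and test duration alongside the result. Describe the controls as showing "no clasping within 30 seconds".
6. Follow up with rotarod testing to assess motor performance and nerve conduction to assess the peripheral nerves. Clasping also occurs with brain and spinal cord disorders, so posture alone cannot locate the defect.

If blinded scoring agrees with your observations, you can report immediate, sustained clasping at eight weeks, which suggests severe motor impairment.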